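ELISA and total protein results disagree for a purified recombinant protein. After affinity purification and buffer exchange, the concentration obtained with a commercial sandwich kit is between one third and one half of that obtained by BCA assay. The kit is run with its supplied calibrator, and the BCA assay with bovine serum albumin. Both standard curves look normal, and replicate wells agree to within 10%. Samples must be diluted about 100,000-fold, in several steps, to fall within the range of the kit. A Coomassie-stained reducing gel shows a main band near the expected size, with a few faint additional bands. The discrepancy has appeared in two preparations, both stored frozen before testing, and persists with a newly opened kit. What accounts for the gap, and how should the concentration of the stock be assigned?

The likeliest cause is calibration: the kit standard and BSA each respond differently from your protein. A calibrator that differs in sequence or glycosylation can shift ELISA readings by a constant factor, even with tight replicates and parallel curves. Assign the stock by A280, using its calculated extinction coefficient and a matched buffer blank, corrected for gel purity.

To locate the gap:

1. Compare A280 with BCA, which also counts impurities, and test the buffer alone for interference.
2. Check for dilution losses by repeating the series in low-binding tubes with 1% BSA and 0.05% Tween 20, transferring at least 10 µL. Higher recovery implicates adsorption.
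3. Check for aggregation by size exclusion, or compare fresh and frozen material.

If the gap persists and dilutions parallel the kit curve, use your own protein as the ELISA standard. Amino acid analysis can settle the absolute concentration if necessary.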